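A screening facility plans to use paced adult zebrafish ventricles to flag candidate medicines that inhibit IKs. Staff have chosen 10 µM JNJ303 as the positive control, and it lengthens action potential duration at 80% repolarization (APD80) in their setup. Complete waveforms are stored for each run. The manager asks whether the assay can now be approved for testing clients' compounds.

The positive control is a mammalian IKs blocker that is over a thousand times weaker on zebrafish Kv7.1/KCNE1 than on the human channel.

Question 1. Does its effect justify approval?

No. At 10 µM it blocks very little zebrafish IKs, so the longer APD80 probably comes from something else. The facility has yet to show that it can detect IKs inhibition.

Question 2. What must a valid control do?

It must increase APD80 − APD25, the time between 25% and 80% repolarization, relative to time-matched controls. It must also act more strongly without IKr. To test this, apply 10 µM E4031 for 30 minutes, verify a steady baseline, and add the compound while E4031 continues. JNJ303 is not expected to pass either check.

Question 3. What should the manager do next?

The manager should have both checks run with 100 µM chromanol 293B, which inhibits the fish channel. Expect prolongation of about a tenth alone and a fifth with E4031. Those guides rest on limited evidence and need local confirmation. Even then, the assay could miss human IKs blockers.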